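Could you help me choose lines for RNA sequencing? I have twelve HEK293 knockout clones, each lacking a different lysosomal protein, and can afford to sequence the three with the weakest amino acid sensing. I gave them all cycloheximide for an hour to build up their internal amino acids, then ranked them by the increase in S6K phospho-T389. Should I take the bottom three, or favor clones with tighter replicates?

Redo the ranking before choosing. Cycloheximide also stops replacement of NPRL2, a subunit of the mTORC1 inhibitor GATOR1, so your clones might differ in inhibitor loss as well as sensing. Tagged, overexpressed NPRL2 halves in roughly 15 minutes, although the native protein may last longer.

Starve every clone and the parental line of amino acids for 50 minutes. Restore normal concentrations, including glutamine, for 10 minutes without the drug. Rank by phospho-T389 over total S6K, compared with each line's mock-treated starved control. Interpreting the old ranking would require tracking NPRL2 during treatment.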